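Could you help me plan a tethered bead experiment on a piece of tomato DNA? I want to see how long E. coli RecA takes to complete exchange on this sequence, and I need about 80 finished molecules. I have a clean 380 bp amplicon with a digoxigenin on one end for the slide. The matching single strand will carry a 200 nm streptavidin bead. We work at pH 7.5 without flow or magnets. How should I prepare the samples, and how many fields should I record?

Use your amplicon as a template for a target with single-stranded ends. Anchored as it is, it will give almost no exchange at pH 7.5. With tails, which probably ease invasion, expect 10–20% of encounters to become stable.

1. Design a 380-nucleotide anchor strand with 5′ digoxigenin, a fully complementary invader with 5′ biotin, and a 304-nucleotide outgoing strand that covers the anchor's middle. This exposes 38 bases on either side.
2. Run a separate PCR for each, with nested primers for the outgoing strand. Always use a 5′-phosphorylated primer for the unwanted strand, and remove that strand with lambda exonuclease.
3. Gel-purify all three. Anneal the anchor and outgoing strands, then gel-purify the hybrid, since any uncovered anchor could catch beads without exchange.
4. Immobilize the hybrid. Couple the invader to beads, and preform filaments with 2 µM RecA, 2 mM ATP and ATP regeneration at pH 7.5.
5. Add the filaments, record for 15 minutes and wash. Divide the surviving tethers by all encounters exceeding 200 ms to get the efficiency.
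6. Keep only tethers that move like a 380 bp duplex standard, usually about two thirds.
7. Repeat without RecA, with ADP and with unrelated DNA. Each should give only a few percent stable tethers.
8. In another chamber, put the bead on the outgoing strand to confirm displacement. Expect about a fifth to leave in 15 minutes and most within two hours, well above controls.
9. Calculate fields = desired products / (encounters per field × efficiency × product fraction). If you get 30 encounters per field, 80 / (30 × 0.15 × 0.65) rounds up to 28 fields.

The starting values have a narrow evidence base and the tail length is not optimized, so substitute your own pilot numbers. Your timings will describe exchange that may start by annealing at a tail.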